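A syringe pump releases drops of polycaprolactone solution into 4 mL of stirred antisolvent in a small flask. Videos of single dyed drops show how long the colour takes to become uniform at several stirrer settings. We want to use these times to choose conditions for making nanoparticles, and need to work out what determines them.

Each time includes entering the circulation and being distributed by it. A drop falling a distance h arrives at √(2gh), about 0.8 m/s from 3 cm, plausibly penetrating instead of lingering on top. Penetration helps only if circulation is strong, so height and speed interact, and rpm alone cannot predict the time. Therefore cross three heights above the surface with three speeds, timing at least four drops per pairing. A few centimetres can shorten mixing roughly five- to eightfold, against three- to fivefold for doubled speed, yet do nothing under weak stirring. The mechanism is unconfirmed, and these factors need checking in your flask.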